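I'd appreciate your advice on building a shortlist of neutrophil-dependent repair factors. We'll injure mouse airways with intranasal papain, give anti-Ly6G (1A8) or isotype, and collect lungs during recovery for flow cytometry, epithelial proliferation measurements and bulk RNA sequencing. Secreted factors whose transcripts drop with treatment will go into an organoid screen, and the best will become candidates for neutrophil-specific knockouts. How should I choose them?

Establish which cells you lost before ranking genes. Papain recruits eosinophils, and 1A8 reduces these in some lung models, so your list could include their products. Compare absolute counts between arms, gating CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter. Skip the Ly6G-negative gate, which can exclude eosinophils. If counts are stable, rank as planned. If they drop, sequence an anti-CCR3 arm and its isotype too, verifying that neutrophils remain and that eosinophil loss at least equals that with 1A8. Then prioritize factors that fall with 1A8 but not with anti-CCR3.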